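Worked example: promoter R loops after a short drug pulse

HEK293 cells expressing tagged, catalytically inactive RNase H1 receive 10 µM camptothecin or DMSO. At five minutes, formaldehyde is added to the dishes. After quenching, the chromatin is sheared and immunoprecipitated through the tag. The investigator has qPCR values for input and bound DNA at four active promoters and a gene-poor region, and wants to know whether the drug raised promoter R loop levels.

Begin by asking what state the cells were in when they met detergent. Camptothecin holds topoisomerase I on cleaved DNA. If unfixed cells go straight into SDS, the enzyme is denatured before it can close the break, and nearby hybrids probably unwind from the nick during extraction. DNA-RNA immunoprecipitation from such cells therefore calls for washout and about 15 drug-free minutes before lysis.

These cells, however, were crosslinked as the pulse ended. RNase H1 was fixed at its binding sites before extraction began, so the signal does not depend on hybrids surviving in purified DNA. No recovery period is needed, and adding one would move the measurement away from the time of interest.

Analyze the values in the ordinary way. Adjust the input Ct for the fraction saved, subtracting 6.64 cycles for a 1% input. Assuming efficient amplification, percent input is 100 × 2^(adjusted input Ct − bound Ct). Divide treated by DMSO values within each biological replicate. A reproducible rise at promoters, with the gene-poor region remaining at background, supports R loop induction at five minutes.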